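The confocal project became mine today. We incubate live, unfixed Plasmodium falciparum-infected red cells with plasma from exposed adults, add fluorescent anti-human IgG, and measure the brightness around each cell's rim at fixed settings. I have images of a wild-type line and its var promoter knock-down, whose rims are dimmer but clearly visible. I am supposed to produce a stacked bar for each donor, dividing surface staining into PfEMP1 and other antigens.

What is lighting up those dim rims? Turning down var expression seems to leave some PfEMP1 on the membrane, and a microscope records antibody bound to it just as a cytometer would. Using these images as my baseline could make the other-antigen segment about twice as tall as it should be.

I need another imaging session with a cleaner reference. A matched SBP1 knockout would do. Failing that, I'll incubate knock-down trophozoites in PBS with 10 µg/mL TPCK-treated trypsin at 37 °C for 15 minutes, stop with inhibitor, and wash before adding plasma. My instinct says a protease will strip everything, but selectivity depends on concentration. PfEMP1 is usually lost at this dose, whereas RIFINs are reported to withstand it and to be cut at 1 mg/mL.

After subtracting uninfected-cell and naive-plasma backgrounds, I'll have rim intensities P for mock wild type, K for mock knock-down and T for treated knock-down. The PfEMP1 segment is (P − T)/P, and the other segment is T/P.

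The residual protein has only been inferred, so I'll compare K with T on a few donors first. If they match, I can skip the correction.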